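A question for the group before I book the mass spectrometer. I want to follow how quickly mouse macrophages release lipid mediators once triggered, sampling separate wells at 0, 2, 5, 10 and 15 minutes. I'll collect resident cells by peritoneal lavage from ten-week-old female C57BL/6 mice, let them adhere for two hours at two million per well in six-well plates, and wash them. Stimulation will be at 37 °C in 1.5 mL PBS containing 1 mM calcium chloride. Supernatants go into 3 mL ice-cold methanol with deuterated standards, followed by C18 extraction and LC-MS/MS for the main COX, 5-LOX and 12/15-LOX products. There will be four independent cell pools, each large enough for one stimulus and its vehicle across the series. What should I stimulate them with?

The stimulus has to start all three pathways within a couple of minutes, and each pool allows only one choice. LPS acts largely through priming and COX-2 induction over hours, so it would give little in this window. Zymosan is a strong, more physiological trigger for these cells, but particles must settle and engage receptors, which would blur the early points. ATP acts quickly, although its response depends on receptor desensitisation and pore formation. Added arachidonic acid would bypass substrate release, which is part of the process being timed.

Calcium ionophore A23187 reaches all the cells almost at once. The calcium rise activates cytosolic phospholipase A2 and brings the lipoxygenases to membranes. Resident peritoneal macrophages already contain COX-1, 5-LOX and abundant 12/15-LOX, so no priming is needed.

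Dose matters in both directions. Too little gives a weak, uneven calcium rise, while too much damages membranes and turns release into leakage. Albumin would bind the ionophore and raise the requirement, but these cells are washed and in protein-free buffer, so the low micromolar range should be sufficient and 10 µM is unnecessary. Calcium itself is needed for influx but precipitates with phosphate at high concentrations, and 1 mM is close to the level in standard Dulbecco's PBS. The absence of glucose and magnesium could matter over hours, but is unlikely to over 15 minutes. Two million plated cells should give measurable amounts of the main products even after nonadherent cells are washed away.

None of this argues against the usual choice. Stimulate with 2 µM A23187, added in the prewarmed calcium-containing PBS, against a matched 0.1% DMSO vehicle. Clear release within the first five to ten minutes is very likely, and the curves will describe how fast the cells can respond to a direct calcium signal.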